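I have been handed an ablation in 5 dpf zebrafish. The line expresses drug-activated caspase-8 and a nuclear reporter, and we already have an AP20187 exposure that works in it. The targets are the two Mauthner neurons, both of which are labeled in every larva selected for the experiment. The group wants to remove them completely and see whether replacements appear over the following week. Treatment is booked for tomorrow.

Is there any reason to wait for older fish? There would be if the target population were still expanding. Larval acinar tissue, for example, proliferates rapidly until about 7 dpf, and immature cells probably escape an early treatment by switching on the transgene after washout. Their growth can then be mistaken for replacement from progenitors.

My targets are a single pair of neurons that are born in the early embryo and never divide. Normal development adds no more, and I can see that both already express the reporter. There is no immature pool to wait for, so I will keep tomorrow's booking.

I will image each larva beforehand, apply our established exposure, and run vehicle-treated siblings alongside. After washout I will allow time for clearance and check both positions for intact nuclei, taking care not to score bright debris as a survivor. Larvae that have lost both neurons will go into the follow-up, and I will reimage the same hindbrain region through the week for newly labeled cells.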